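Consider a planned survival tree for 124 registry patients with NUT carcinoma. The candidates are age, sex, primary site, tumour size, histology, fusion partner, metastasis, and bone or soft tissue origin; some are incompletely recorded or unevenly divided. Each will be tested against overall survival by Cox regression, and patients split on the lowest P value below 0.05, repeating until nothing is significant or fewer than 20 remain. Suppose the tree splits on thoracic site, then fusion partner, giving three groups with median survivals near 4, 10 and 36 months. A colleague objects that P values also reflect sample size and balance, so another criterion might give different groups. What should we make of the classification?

Each patient's survival time first enters through the registry, which leaves out undiagnosed cases, so the medians describe recognised disease. It then enters each Cox test only if that candidate was recorded. Incomplete or lopsided variables lose power here, so a real factor, such as metastasis, could be left behind without being unimportant.

At the split, effect size, numbers and balance become one P value, as the colleague says. Yet favouring well-supported differences is useful with 124 patients, since choosing the largest hazard ratio would reward tiny, noisy groups. Another criterion would change the tree only if a rival variable separated survival comparably well. Successive gaps of 2.5-fold and 3.6-fold are large, and the usual log-rank and likelihood criteria rank splits much as Cox tests do, so different main groups are unlikely.

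Finally, patients reach the leaves, where any without fusion typing may drop out and survivors become censored times. The 36-month median probably rests on few deaths and may be optimistic, but it would have to shrink more than threefold to meet the middle group.

The classification is therefore a reasonable prognostic grouping by site and then fusion partner. The objection does not overturn it, although the exact medians, especially the longest, need confirmation in new patients.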